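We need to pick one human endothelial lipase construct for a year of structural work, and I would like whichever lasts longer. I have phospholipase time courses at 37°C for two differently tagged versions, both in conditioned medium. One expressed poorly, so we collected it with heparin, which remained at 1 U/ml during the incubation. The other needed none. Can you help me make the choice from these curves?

Repeat the comparison at equal heparin before committing to either construct. Your dose can shorten the soluble enzyme's half-life by around 40%, enough to make the better construct lose, and scaling the curves to their starting activities won't fix that.

Collect both without heparin, split each harvest, and supplement one half to 1 U/ml. Sample repeatedly over an hour at 37°C, fit ln(activity) against time, and calculate half-life as −ln(2)/slope. Choose between constructs under the condition you will actually use. Heparin's effect is not widely confirmed, and these splits will show its size in your preparations.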